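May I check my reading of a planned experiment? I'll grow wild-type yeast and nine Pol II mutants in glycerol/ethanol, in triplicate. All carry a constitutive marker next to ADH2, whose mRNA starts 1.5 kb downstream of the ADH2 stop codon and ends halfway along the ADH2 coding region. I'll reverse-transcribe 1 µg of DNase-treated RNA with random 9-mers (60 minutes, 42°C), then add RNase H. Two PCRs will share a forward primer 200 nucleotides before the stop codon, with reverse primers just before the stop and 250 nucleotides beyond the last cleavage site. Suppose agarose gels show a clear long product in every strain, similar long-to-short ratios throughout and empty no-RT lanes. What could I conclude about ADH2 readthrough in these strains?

I don't think you could conclude anything about readthrough, either that it occurs or that the mutants resemble wild type.

Let me trace that marker. It starts 1.5 kb downstream and ends inside ADH2, so it runs antisense, across the cleavage sites and the last 500 or so coding nucleotides. That covers both of your amplicons. Random 9-mers will copy it, and PCR cannot tell which strand the cDNA came from. So you would get the long product even with perfect ADH2 termination.

Could it be too scarce to matter? That seems unlikely, since it is constitutive and uncleaved readthrough RNA is usually rare. It could easily dominate the long band and flatten real differences between strains. The empty no-RT lanes only exclude DNA, and this template is RNA.

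I'd prime reverse transcription with a tagged version of your downstream reverse primer, which anneals only to sense RNA, then amplify using the tag and your forward primer. Do the same for the short product, include a no-primer RT control for self-priming, and compare the ratios by qPCR.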